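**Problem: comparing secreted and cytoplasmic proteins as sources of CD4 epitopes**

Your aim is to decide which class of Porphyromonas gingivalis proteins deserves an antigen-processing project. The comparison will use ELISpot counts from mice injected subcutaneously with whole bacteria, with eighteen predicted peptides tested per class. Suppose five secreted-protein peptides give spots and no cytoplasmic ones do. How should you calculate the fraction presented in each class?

**Diagnosis.** These counts cannot supply that fraction, because a blank does not establish that a peptide goes unpresented. Mice primed subcutaneously with P. gingivalis can show no recall to a naturally presented epitope. Support is limited to one gingipain example without a priming control, but scoring blanks as absences would build an unsafe assumption into your comparison.

**Remedy.**

1. Mark every blank as unresolved, in both classes.
2. Immunize new mice subcutaneously with nine-peptide pools, using 100 µg of each peptide and 25 µg LPS in incomplete Freund's adjuvant. This is the essential change, since it expands scarce specific cells. Give controls adjuvant alone.
3. On day 12, run CD4 ELISpots with three-peptide subpools and, separately, killed bacteria. The bacterial wells test processing, which synthetic peptides can bypass.
4. Where both respond, immunize further mice with the positive subpool, then test its individual peptides beside bacteria.

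**Decision.** Put all thirty-six candidates through this screen, and choose the project's protein class using the fraction of each eighteen that passes both recalls.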